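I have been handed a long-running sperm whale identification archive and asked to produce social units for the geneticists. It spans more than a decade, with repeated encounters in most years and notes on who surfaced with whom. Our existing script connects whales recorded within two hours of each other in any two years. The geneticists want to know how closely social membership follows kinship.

I should trace association year by year before delivering anything. The script only adds connections, so converging units could fuse without leaving one telltale bridge. For well-sampled years, I will divide each pair's shared days by the average of their sighting days, then look for network modularity above about 0.3. Subsets that start apart and become nearly inseparable will keep their original identities, with the merger's timing recorded. Those that waver will stay one unit with marked modules. With so little precedent, I will request kinship tests on both versions.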